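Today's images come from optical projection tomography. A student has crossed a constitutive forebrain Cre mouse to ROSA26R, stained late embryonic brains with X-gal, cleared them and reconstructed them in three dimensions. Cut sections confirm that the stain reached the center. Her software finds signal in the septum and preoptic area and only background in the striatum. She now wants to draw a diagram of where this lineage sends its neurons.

A diagram drawn straight from that volume would exclude the striatum, although she has only shown that it lacks stain. Any instrument imaging this reporter depends on recombination in the ancestor and expression in the descendant.

Which should she question first? She should question recombination. One driver can leave the striatum almost empty while another fills it, and ROSA26R is capable of marking most adult forebrain neurons. Even constitutive Cre can come on late or weakly. She must confirm activity in the progenitors before striatal neurons arise, and remove any neomycin cassette left in the driver.

Next comes expression, where laboratories have had mixed experiences. Some neurons of the Fgf8-CreER and Fgf17-CreER lineages appear to escape ROSA26R detection even late in gestation. This is qualitative and unexplained, so she has to find out whether her lineage behaves similarly. She crosses her driver separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, a neuronal reporter blind to progenitors, and compares equivalent planes at the same age. If only Tau reveals striatal cells, ROSA26R probably missed them. Until then, her diagram should say "undetected under these conditions."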